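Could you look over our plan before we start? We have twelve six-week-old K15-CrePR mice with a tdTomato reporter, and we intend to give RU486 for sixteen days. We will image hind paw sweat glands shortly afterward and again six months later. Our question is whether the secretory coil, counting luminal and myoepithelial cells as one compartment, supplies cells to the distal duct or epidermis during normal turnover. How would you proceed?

Go ahead with your adult schedule. Induction age becomes a problem when a conclusion requires the label to start only in luminal cells, because K15-CrePR marks both layers of mature coils. You are treating the coil as one compartment, so both layers belong in your starting population.

Give the sixteen-day course and collect your first group shortly afterward. Stain for K8 and smooth muscle actin, and use confocal stacks to confirm that the coil is labeled while the distal duct and epidermis are not. Laboratories have had mixed results with this labeling, and tdTomato is sensitive, so check that starting pattern in your own animals.

Chase the remaining mice for six months without more drug. The coil label should last that long. Keep age-matched vehicle controls in separate cages to measure spontaneous recombination.

For each mouse, calculate labeled cells divided by total cells separately in coil, distal duct and epidermis. Expect the label to stay out of the latter two. An increase there beyond baseline labeling and leak would support a contribution from the coil.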